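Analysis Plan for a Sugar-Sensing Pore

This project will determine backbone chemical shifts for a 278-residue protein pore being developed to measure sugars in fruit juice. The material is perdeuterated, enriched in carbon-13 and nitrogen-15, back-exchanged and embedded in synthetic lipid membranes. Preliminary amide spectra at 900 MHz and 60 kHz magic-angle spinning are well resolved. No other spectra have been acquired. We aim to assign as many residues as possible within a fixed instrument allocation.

The allocation will cover eight spectra, comprising the six conventional carbon-matching 3Ds and one linking pair. At this chain length, shared amide positions and similar carbon shifts can restrict automated assignment from the six to roughly a quarter of residues. We anticipate about twice that with a pair, and little benefit beyond it.

Following (H)CANH and short sensitivity trials, we will choose 4D (H)COCANH and (H)(CO)CACONH if feasible, because they establish which CO and CA belong together. Otherwise, we will use 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH to connect adjacent nitrogens directly.

With these experiments defined in its library, FLYA will run ten times, using a population of 50, 15,000 iterations, and proton and heteronuclear tolerances of 0.07 and 0.4 ppm. Acceptance will require at least 80% agreement. Coverage will include only stretches of two or more residues with at least two assigned backbone atoms apiece.

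Because the anticipated gain is not widely validated, we will measure it using peak-list subsets. Manual extension will begin at the plateau, and every automated stretch will be checked against the spectra.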